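How many of its intended targets does a laboratory tool actually reach?

In flies, a genetic switch meant to label neurons making the peptide sNPF works well in some brain regions, yet rarely marks the clock neurons that contain it. It may capture only part of the gene's regulation.

In young mice, small injections of tracer intended to reveal cortical neurons with descending axons miss the earliest-born group. Assigning everything unmarked to another class can turn the developmental sequence backwards. The mechanisms differ, but each error begins with presuming complete coverage.

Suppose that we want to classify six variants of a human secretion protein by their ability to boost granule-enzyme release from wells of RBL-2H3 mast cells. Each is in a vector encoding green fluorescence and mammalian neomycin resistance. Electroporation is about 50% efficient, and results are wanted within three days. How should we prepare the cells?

This tool also leaves much of its target untouched, and untouched cells working at their normal rate compress differences in any shared output. The plasmid-free half are the counterparts of the unmarked neurons. Their secretion will roughly halve the gaps between variants, so a defective protein might be indistinguishable from the normal one.

Counting missed cells helps an anatomist, but would not restore the lost signal here. Selection can, and in this line it is unexpectedly quick: one day in the antibiotic G418 can produce a population almost 90% positive.

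Electroporate at least twice the customary number of cells. After 24 hours of recovery, give every group, including normal-protein and empty-vector controls, 0.6 mg/ml G418 for another 24. Rinse away the dead, check by flow cytometry that the variants are similarly enriched, and assay matched numbers of survivors.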